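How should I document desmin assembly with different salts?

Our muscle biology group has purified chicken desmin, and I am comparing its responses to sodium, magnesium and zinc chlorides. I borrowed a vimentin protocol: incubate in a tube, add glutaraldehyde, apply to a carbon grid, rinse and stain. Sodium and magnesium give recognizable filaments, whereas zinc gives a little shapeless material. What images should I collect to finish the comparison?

Add light micrographs of an undisturbed zinc reaction. With the related protein vimentin, sodium and magnesium products show up on grids, but zinc makes very large bundles that scarcely appear there. Loss during grid preparation is the suspected cause. Whether desmin does the same is something you will have to test.

Start from the vimentin conditions, provided your desmin stays soluble in them: 10 µM protein, 5 mM PIPES at pH 7.0, and 0.1 mM DTT. On the slide itself, mix 5 µL with an equal volume of 1 or 5 mM ZnCl₂. After about 15 minutes under a coverslip at room temperature, protected from drying, look across large areas using differential interference contrast. Skip all rinsing and blotting.

Run blanks omitting protein or zinc, and confirm any fibres by fluorescence with one fifth of the desmin FITC-labelled. Also spin a duplicate reaction for 30 minutes at 100,000 × g and compare both fractions on a gel. A substantial pellet suggests your grids underrepresent the product. Keep your electron micrographs for the other two salts.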